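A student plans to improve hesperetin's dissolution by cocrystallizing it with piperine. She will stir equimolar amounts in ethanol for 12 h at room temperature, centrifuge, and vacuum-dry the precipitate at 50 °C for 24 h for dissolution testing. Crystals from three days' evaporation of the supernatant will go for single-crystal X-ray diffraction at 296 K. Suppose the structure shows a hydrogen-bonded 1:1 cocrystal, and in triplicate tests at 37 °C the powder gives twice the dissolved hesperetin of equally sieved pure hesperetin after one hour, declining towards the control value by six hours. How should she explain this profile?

The structure and the dissolution curve come from different solids, so the first question is whether the stirred powder matches the slowly grown crystal. It could contain another form or separately crystallized ingredients. However, both solids come from the same liquor at room temperature, and twelve hours of stirring favours the stable phase. The curve also argues against a simple mixture, since ordinary hesperetin crystals would approach saturation from below without overshooting. Minor contamination would mainly dilute the advantage, and a different bulk form is possible but less likely.

The powder also differs from the control in containing piperine and having been processed in ethanol. Sieving does not equalize primary particle size or surface area, so those differences need not cancel. Yet extra surface area would only speed the approach to the same plateau, while solubilization or assay interference by piperine would tend to leave a lasting offset. Neither readily explains a twofold excess that then disappears.

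She should explain the profile as transient supersaturation, often called a spring and parachute. The cocrystal, in which hydrogen bonding to piperine replaces hesperetin's usual packing, releases hesperetin above the solubility of its ordinary crystals. Less soluble hesperetin then crystallizes, drawing the concentration towards the control value by six hours. The twofold figure is thus a temporary dissolution advantage and does not measure equilibrium solubility. Comparing the powder's diffraction pattern with that calculated from the structure would confirm its identity, and the six-hour residue should show hesperetin reflections.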